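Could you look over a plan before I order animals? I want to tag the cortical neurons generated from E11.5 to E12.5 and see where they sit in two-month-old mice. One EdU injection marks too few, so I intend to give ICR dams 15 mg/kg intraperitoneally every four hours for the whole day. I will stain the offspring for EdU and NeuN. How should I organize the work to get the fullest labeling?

Change the interval before you order. Your animals have to be born and nursed, and six doses on that day are likely to leave you almost no pups, through stillbirth or abandonment. The same regimen is tolerable a day earlier, so success at another stage offers no assurance.

Give four doses of 15 mg/kg instead, at noon on E11.5, 18:00, midnight, and 06:00, counting noon on the plug day as E0.5. Keep the ICR mothers.

Begin with pilot litters and record losses through nursing, because there is no firm survival figure for this schedule. If many die, reduce the number of injections and spread them out. Simply diluting each dose is untested, as nobody has separated drug toxicity from handling stress here.

Once the pups are surviving, check what you have labeled. Newborns should show around five times the labeled subplate density of a single-pulse control. In adults, divide EdU/NeuN double-positive cells by all NeuN-positive cells in your target layer, at several rostrocaudal levels. Report that measured fraction without assuming every eligible cell was caught.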